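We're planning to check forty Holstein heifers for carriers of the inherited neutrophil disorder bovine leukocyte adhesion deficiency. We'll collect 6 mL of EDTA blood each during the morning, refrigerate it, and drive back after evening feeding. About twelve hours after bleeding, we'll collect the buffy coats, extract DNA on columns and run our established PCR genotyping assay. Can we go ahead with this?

**Best answer:** A day between collection and processing always makes me pause, since unstabilised specimens go on breaking themselves down. RNA in slowly lysed worms can end up fragmented, probably because nucleases get time to act. In chilled cattle blood, a third or so of the neutrophils become apoptotic over your interval. Anyone measuring their survival or function would be misled, and should begin isolation within three hours.

Your cells will age too, but you are asking which alleles each heifer inherited. Apoptosis cannot turn one allele into another, and day-old refrigerated blood contains ample DNA for PCR, including that of the other white cells. So yes, keep the evening return, extract as usual and run your normal genotyping controls. There is no reason to pay for a courier.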